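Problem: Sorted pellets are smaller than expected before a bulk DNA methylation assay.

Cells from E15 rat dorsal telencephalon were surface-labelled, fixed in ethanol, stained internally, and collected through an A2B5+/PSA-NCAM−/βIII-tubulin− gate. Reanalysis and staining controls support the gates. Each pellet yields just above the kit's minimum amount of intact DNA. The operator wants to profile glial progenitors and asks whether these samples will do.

Proceed with the methylation assay according to the kit instructions. The DNA meets its requirements, and the gate already excludes neurons.

Trouble arises when this tissue is selected on A2B5 and PSA-NCAM alone, because most cells collected that way are postmitotic neurons. Such live preparations need roughly a week in defined bFGF medium on fibronectin/laminin, with two passages, to lose them. Here, rejecting βIII-tubulin+ events has done that job, which would also explain the small pellets. There is no reason to start again with cultured cells.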